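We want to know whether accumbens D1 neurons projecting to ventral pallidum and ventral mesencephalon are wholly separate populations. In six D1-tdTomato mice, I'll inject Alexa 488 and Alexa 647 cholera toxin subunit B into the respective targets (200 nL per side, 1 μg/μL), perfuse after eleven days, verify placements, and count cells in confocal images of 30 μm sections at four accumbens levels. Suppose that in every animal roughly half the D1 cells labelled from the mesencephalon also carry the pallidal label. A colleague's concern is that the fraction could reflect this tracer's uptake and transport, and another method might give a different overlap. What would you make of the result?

The useful test is to ask what you would see if the populations were wholly separate. Each soma would carry one tracer or the other, and double labelling would be near zero however efficient uptake was. Your colleague is right that uptake, transport and injection coverage affect the fraction, but incomplete labelling mainly hides dual projections. Another method might give a third or two thirds, and either would answer your question the same way.

To overturn the result, something must create nearly all the double labelling falsely. The best candidate is pallidal tracer reaching cells that have no terminals there, since axons bound for the mesencephalon run through the pallidum and damaged fibres can take up cholera toxin B. However, uptake by intact passing fibres is limited, and a small, dilute injection is unlikely to damage and load half of that projection in every mouse. Direct spread into the accumbens would be visible when you check placements. Pallidal collaterals are also a familiar feature of striatal direct-pathway axons, making them the much likelier explanation.

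The microscope could also mislead through tdTomato bleed-through or superimposed cells. But Alexa 488 and 647 are well separated, confocal sectioning resolves individual somata, and transported tracer looks granular. Bleed-through would be diffuse and follow tdTomato brightness throughout the D1 population, so it is unlikely to account for overlap on this scale.

I would conclude that the two populations are not wholly separate: a substantial share of D1 neurons projecting to the ventral mesencephalon also innervate the ventral pallidum. Report roughly half as the overlap observed among mesencephalon-labelled D1 cells under these conditions, quite possibly an underestimate, and remember that the reverse fraction may differ. You don't need a second method to support that conclusion.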